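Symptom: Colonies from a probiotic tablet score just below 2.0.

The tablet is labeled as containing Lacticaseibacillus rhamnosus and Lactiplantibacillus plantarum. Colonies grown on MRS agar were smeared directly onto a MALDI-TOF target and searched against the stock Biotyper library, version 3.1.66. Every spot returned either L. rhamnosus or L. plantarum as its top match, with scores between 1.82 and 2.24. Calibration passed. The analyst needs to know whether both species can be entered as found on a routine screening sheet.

Action: Enter both species as found by MALDI-TOF, and record the scores beside them.

A score below 2.0 has to be read together with the name it carries. With this library and direct smears of supplement colonies, the result to distrust is L. zeae at 1.700–1.999. Such a colony is most likely L. rhamnosus, which can miss its own entries despite having many of them, and it should go first to an L. rhamnosus-specific PCR. An L. casei call can also conceal L. rhamnosus.

Neither name was returned for this tablet. The confusion runs in one direction, so it gives no reason to doubt a colony that is actually called L. rhamnosus. Weak matches to other species, such as L. plantarum, are usually right as well, and both names agree with the label.

If your procedure requires 2.0 for a species entry, respot the weaker colonies with 70% formic acid, which may improve their spectra. Otherwise, complete the sheet as usual. This screen needs no additional PCR.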